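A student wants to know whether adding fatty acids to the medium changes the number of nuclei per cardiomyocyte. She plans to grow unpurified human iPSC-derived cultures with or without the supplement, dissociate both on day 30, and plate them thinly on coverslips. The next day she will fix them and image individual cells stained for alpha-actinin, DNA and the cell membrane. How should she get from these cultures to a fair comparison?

The design follows from what produces each observation. A cardiomyocyte acquires its nuclei during growth in the original well. Dissociation frees it, it attaches to the glass, and fixation preserves it. One observation is then the number of nuclei inside one cell boundary.

Now ask where the age at transfer could enter. In lines such as m34Sk3, mixed cultures replated from day 21 onwards form clustered sheets with slow, irregular conduction. Measurements that depend on a wave crossing the sheet therefore call for replating by day 18. Nothing in the student's measurement requires a signal to pass between cells, and she is plating thinly enough to keep them apart. Growing first and replating afterwards is appropriate.

The remaining steps come from what a valid count needs.

1. Both groups must be sampled alike, so use the same digestion, coating, viable seeding density and time to fixation.
2. The cultures contain other cell types, so score only cells with sarcomeric alpha-actinin staining.
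3. Each nucleus must belong to one identifiable cell, so use the membrane stain to exclude overlapping cells and those cut off by the image edge.
4. The observer's choices must not favour either group, so code the slides and image a preset grid of fields.
5. Each cell contributes one count, so tally the cells with one, two, three or more nuclei. Mean nuclei per cell is the total number of nuclei divided by the number of cells scored. The multinucleated fraction is the number of cells with at least two nuclei divided by the same denominator.
6. Cells from one differentiation share a history, so calculate the supplemented minus unsupplemented difference within each batch. Report the mean difference and its confidence interval across independent batches.

She should keep the day 30 dissociation for both groups and count as planned.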